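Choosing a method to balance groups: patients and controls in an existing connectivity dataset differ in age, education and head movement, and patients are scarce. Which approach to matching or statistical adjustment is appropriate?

Keep every usable patient and adjust by regression, with age, education and head motion as covariates. One-to-one matching throws away power you can't spare.

- Apply the same denoising and motion exclusions to both groups first, since covariates won't rescue badly corrupted scans.
- Steady jitter and rare jerks can give the same mean framewise displacement (FD). Try covarying about five principal components of FD features (size, skewness, spectrum, autocorrelation), adding more if those features still predict residual connectivity.
- Plot each covariate by group and drop controls well outside the patients' range, so the model isn't extrapolating.
- If controls are plentiful or imbalance remains large, use full matching or propensity overlap weights, aiming for standardised differences below 0.1. Overlap weights suit poor overlap, but emphasise patients who resemble controls.
- Report results with and without education, because illness can shorten schooling and adjustment may remove real effects. Likewise, report them with mean FD alone.

Settle these choices before looking at connectivity differences, then check that the effect size holds in a motion-matched subset.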